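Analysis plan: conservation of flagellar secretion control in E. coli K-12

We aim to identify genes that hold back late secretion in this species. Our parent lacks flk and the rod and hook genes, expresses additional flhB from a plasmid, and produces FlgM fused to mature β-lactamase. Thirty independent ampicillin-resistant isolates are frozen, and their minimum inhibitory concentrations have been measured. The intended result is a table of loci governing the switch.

Export route will be assigned before any locus enters the table. Masking recessive flhB alleles enriches secY (prl) mutants, which pass the unaltered fusion through Sec and would escape sequencing confined to flagellar genes.

We will delete fliP from every isolate. Those retaining resistance will be reported separately and examined for secY substitutions and flgA signal peptide fusions. We will budget for losing about half. That estimate is weakly supported and may not carry over from Salmonella, so we will report our own fraction.

For the remainder, we will sequence fliQ, fliP and fliR first. A variant will be classed as a probable pore defect if fliK deletion and flk restoration each abolish late export. Lower ampicillin minimum inhibitory concentrations with FlgE-Bla and FliK-Bla in rodless cells will support the assignment, although normal values will not overturn it.

FliK dependence will not be scored as assembly of a measurable structure, because slow passage through a damaged pore probably suffices. Any recurrent recessive allele will be covered with its wild-type gene before further selection.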